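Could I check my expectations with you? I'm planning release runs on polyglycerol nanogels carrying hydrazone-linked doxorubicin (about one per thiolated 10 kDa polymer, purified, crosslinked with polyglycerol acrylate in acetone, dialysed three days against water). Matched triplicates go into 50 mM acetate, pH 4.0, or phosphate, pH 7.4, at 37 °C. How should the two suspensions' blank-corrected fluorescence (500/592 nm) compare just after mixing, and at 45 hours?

Reading release from an unseparated suspension is best established for densely loaded liposomes and micelles. It relies on doxorubicin being quenched inside the carrier and brightening as it escapes. With only one drug per polymer, the question is whether these nanogels quench it at all.

Crosslinking brings many such polymers together. Assuming similar masses of the two components and 80–90% water, the internal drug concentration is roughly 5–10 mM, far above the tens of micromolar at which free doxorubicin begins to associate. Tethering limits stacking, but contacts with neighbouring drug and the surrounding network make partial quenching likely. The low loading should therefore reduce the contrast without abolishing it.

Acid might also brighten drug that remains attached. However, the chromophore's phenolic groups are largely protonated at both pH values, and polyglycerol has no strong swelling transition here, with residual amines mostly charged in both buffers. Any such effect should be small and rapid, appearing as an initial offset. The ester crosslinks are also comparatively stable at pH 4, leaving hydrazone cleavage as the likeliest cause of a rise over hours.

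Just after mixing, the suspensions should show similar, partly quenched fluorescence. At 45 hours, the pH 4.0 suspension should be clearly brighter, while the pH 7.4 suspension should have changed much less. The fold increase cannot be predicted from loading alone, and converting it to percentage release requires a fully cleaved reference or measurement of separated free drug.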